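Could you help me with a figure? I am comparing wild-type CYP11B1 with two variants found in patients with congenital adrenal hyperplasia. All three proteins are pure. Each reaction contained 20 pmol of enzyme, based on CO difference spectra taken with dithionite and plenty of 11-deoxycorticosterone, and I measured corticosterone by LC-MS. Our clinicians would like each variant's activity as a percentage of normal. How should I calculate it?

Requantify all three stocks in their ferric, substrate-bound state before taking any ratios. Plenty of substrate does not make dithionite reduce all of CYP11B1, and whatever stays oxidized escapes the CO assay. Your proteins may be undercounted to different degrees, so the errors need not cancel.

Dilute each to around 1 µM, add 400 µM 11-deoxycorticosterone and scan against an enzyme-free blank. Look for a peak near 392 nm, no low-spin shoulder and no change with more steroid. In a 1 cm cell, A393 × dilution / 0.096 gives stock µM.

That general coefficient can also count inactive heme, so cross-check fresh aliquots using 5 mM Cymal-5 in the steroid's place. Scan after dithionite and again after CO. If the absolute spectrum converts wholly to 448 nm, take the difference and apply (ΔA450 − ΔA490) × dilution / 0.091. Evidence for Cymal-5 in variants is thin, so inspect each one. Persistent 392 nm absorbance or a growing 420 nm band makes its CO result a lower bound.

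Finally, divide each rate by the corrected enzyme amount and express it relative to wild type. Leave Cymal-5 out of the reactions, where it might act like substrate.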